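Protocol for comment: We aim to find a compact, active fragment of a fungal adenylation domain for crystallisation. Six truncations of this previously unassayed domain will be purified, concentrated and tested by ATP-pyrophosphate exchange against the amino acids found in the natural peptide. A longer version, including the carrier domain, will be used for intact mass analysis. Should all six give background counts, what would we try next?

Comments: All six verdicts depend on one assay, which requires a property besides the one being selected. Where that is so, sound candidates can fail together for a reason irrelevant to their function. In NMR maps of sugar binding, a real contact can vanish because its signal broadens beyond detection, probably from shuttling between bound and free forms.

You are selecting for adenylate formation, but exchange also requires its reversal. A working domain can give no counts, probably because that reversal is negligible. Every truncation could inherit this behaviour, and you would wrongly conclude that you had cut too far.

1. Before designing more fragments, rescreen all six against the full panel by hydroxylamine trapping, which asks only for the forward step.
2. Incubate 10 µM protein with amino acid, ATP, magnesium and 150 mM hydroxylamine for 16 hours at 30 °C and pH 8.
3. Develop with acidic ferric chloride, centrifuge and read at 540 nm against no-enzyme and no-amino-acid controls. Revisit boundaries, folding or the panel if nothing registers.
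4. Confirm the substrate on the longer version with about two equivalents of amino acid and ATP. Excess lets some domains attach several residues, masking the shift expected for one.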